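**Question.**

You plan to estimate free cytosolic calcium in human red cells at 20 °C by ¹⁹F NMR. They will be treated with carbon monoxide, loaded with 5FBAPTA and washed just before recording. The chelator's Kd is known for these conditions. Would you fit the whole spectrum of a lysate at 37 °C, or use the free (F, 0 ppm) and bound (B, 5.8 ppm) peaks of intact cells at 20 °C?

**Model answer.** Paramagnetic hemoglobin might be expected to blur the peaks, but carbon monoxide makes it diamagnetic.

A subtler issue is that two signals need not cover every form of a substance, and unseen forms make totals read low. Red cells do hold a further species, probably protein-bound calcium complex, which disappears into the baseline at 20 °C. Uptake measurements can lose about a third of the chelated calcium this way, and need warm lysates with the 7.3 ppm peak counted as bound.

This question, however, requires no total. Free calcium follows from the equilibrium between free chelator and its ordinary calcium complex, and both are visible. Whatever is held on protein does not enter their ratio. Lysis would also destroy the cytosol being studied. Record the intact cells at 20 °C and report Kd × B/F.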